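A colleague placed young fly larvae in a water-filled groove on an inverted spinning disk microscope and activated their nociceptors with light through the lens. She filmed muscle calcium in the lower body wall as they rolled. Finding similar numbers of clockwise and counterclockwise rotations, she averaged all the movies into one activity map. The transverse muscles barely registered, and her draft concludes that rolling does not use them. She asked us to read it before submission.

The map cannot support that conclusion, because it probably represents mainly one half of the cycle. A larva rolls toward the side receiving nociceptive input. Here the lens both stimulates and views the underside, so something like 80% of the movies should show muscles shortening into the C-bend. Equal numbers of each rotation direction do nothing to correct this. Transverse muscles may brighten near the stretched side in relaxing views, and pooling would dilute that signal.

She should label every movie as contracting or relaxing, report both totals before exclusions, and build two maps. Those totals also test the expected ratio, which is not established for her mount.

The most useful addition is more relaxing views. She can expect to record around six rolls for each with her present trigger. Alternatively, she can stimulate the Goro command neurons, which lie downstream of the nociceptors and can produce either view. Until then, the draft should say that transverse activity was undetected in the phase observed.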